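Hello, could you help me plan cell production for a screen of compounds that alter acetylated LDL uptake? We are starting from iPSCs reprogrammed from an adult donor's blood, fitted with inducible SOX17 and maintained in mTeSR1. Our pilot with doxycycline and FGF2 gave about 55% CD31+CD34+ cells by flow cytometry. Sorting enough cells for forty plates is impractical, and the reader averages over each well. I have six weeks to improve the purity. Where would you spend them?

I would spend the first weeks on the maintenance medium. Cells expanded in mTeSR1 can convert less completely than cells adapted to albumin-free E8, perhaps by 30 percentage points, and adding more FGF2 is unlikely to make up the difference.

1. Divide your stock, leaving half in mTeSR1 and growing half in E8 for several passages. Try three, as nobody has established a minimum.
2. Start both in Advanced DMEM/F12 with GlutaMAX, ascorbic acid and at least 500 ng/mL doxycycline, and induce for five days.
3. Replate at lower density on day 2 and give 25 ng/mL FGF2 until harvest. Include wells lacking doxycycline or FGF2.
4. Measure CD31/CD34 co-staining and VE-cadherin on days 5–8, comparing the media on matching days, and repeat with independent inductions.
5. If E8 wins, bank the adapted cells and confirm LDL uptake before scaling up.

Please keep the mTeSR1 comparison. The E8 advantage is known from a single embryonic line, and some iPSCs convert well given a later harvest, so your gain could be smaller.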